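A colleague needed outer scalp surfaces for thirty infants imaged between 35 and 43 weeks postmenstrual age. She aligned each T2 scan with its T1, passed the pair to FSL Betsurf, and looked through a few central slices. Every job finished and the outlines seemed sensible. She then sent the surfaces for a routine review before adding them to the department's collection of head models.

The detail that stands out is that T2 went into a scalp fit for newborns. Although a second contrast sounds harmless, it can roughly double the error here, in term babies as well as preterm ones. Its fainter scalp edge may draw the fit away, but that explanation is unconfirmed. A few central slices could easily miss the damage.

She should exclude cropped or distorted heads and redo the extraction by thresholding T1. The cutoff should maximise w0 × w1 × (m0 − m1)², using the voxel proportions w and average intensities m of the two resulting groups. She should then fill the mask along all three planes and keep its outermost voxel layer. T1-only Betsurf makes a suitable comparator, although its worst misses tend to be larger.

Because this guidance has a narrow basis, she should trace about a dozen heads spread over four ages and measure nearest-boundary distances both ways. Each infant needs a mean, 95th percentile and maximum. If means are close, the smaller extremes should win.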